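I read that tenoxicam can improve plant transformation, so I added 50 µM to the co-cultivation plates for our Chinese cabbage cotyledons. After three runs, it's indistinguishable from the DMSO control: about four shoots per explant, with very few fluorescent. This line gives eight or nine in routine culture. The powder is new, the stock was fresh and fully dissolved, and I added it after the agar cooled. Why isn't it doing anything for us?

Probably because it's going in too late. Your preparation sounds fine, but in Chinese cabbage tenoxicam helps when given to the donor seedlings, perhaps because defences need lowering before the bacteria arrive. Germinate the seed on 50 µM and leave it out of all later media. The gain may vary by line, so compare with DMSO, ideally in three runs of 50 explants each, counting total and fluorescent shoots.

Infection commonly halves regeneration, and tenoxicam may only lift your four shoots to five or six. Infected explants can also need more auxin, so test your usual NAA and several higher levels on them, holding cytokinin constant.

Having so few fluorescent shoots may need its own fix. Look at the cut petiole ends three to five days after infection, beside uninfected controls, and again at two to three weeks. If early fluorescence is scarce or in the wrong place, work on delivery. Dip freshly cut ends at OD600 0.2, rising to 0.3 to 0.5 if needed, and co-cultivate for three days at 22°C with 100 to 200 µM acetosyringone at about pH 5.5. If that fails, try brief vacuum infiltration or another strain, such as EHA105.

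If fluorescent sectors persist but the shoots are negative, untransformed cells may be outgrowing them. Selection further suppresses regeneration, so with a bright reporter such as eYGFPuv, try screening by fluorescence alone first. If you need selection, find the lowest dose that stops uninfected explants making green shoots, often 10 to 25 mg/L for kanamycin, keep the cut ends in the medium and transfer fortnightly. PCR a few nonfluorescent shoots too, since chlorophyll can mask weak expression.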